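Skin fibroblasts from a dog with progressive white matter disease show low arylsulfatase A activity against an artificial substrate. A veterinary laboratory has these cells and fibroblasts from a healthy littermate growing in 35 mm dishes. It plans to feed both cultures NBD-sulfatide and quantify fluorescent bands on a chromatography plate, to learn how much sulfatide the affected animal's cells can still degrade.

Let U be the substrate taken up, f the fraction degraded, and r the fraction of product recovered. Then product signal is proportional to U × f × r. Since f may be small, U and r must be large.

Consider U first. Albumin carries sulfatide poorly, but an anionic lipid should, like DNA, associate with a cationic reagent. Therefore dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol and mix with 1.5 µL FuGENE HD per dish. Load for 6 hours at 37 °C, wash, and chase for 18 hours. Uptake may triple or quadruple, although the gain in fibroblasts is unmeasured. Check it against albumin per milligram of protein, along with viability. Surface-bound lipid inflates estimates of U, so confirm perinuclear fluorescence.

Next consider r. Products are largely exported, making r small for cell extracts. It follows that the chase medium must be analyzed. Bind it to conditioned C18, wash with 4 mM HCl, elute with chloroform/methanol (1:1), dry, and chromatograph. Compare the dogs' released products, including galactosylceramide, allowing for differences in loading.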